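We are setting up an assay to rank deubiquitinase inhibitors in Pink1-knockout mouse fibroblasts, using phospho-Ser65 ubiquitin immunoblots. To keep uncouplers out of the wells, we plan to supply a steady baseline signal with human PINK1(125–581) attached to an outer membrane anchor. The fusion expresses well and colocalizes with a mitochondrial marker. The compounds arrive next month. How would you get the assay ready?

First find out whether you have any baseline signal. This fusion will probably give none, which would make every compound look ineffective.

Correct localization does not establish activity. Anchored PINK1 can be plentiful without detectably phosphorylating ubiquitin or Parkin, even after depolarization, probably because it skips the TOM import complex. Published Parkin recruitment by such fusions may reflect overexpression or feedback amplification.

1. Change the delivery route. Build an HSP60 presequence fusion, or use wild type. Both need depolarization, so allow for that in the assay.
2. Extend the fragment back to Ile111 in both the anchored and HSP60 versions. Starting at 125 removes much of a predicted helix, residues 111–135, that packs against the C-terminal extension. Restoring it is necessary but is unlikely to rescue the anchor.
3. Express these at controlled levels in your fibroblasts, alongside wild type and kinase-inactive D384A.
4. Give vehicle or 10 µM CCCP, initially for three hours. OPA1 cleavage verifies depolarization, while PINK1 cleavage in vehicle indicates import.
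5. Quantify mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin individually. Divide each by a mitochondrial loading control and then by the depolarized wild-type value.
6. Once the controls behave, read the patterns. Plentiful, uncleaved protein without phospho-ubiquitin fits anchoring. Normal accumulation and phospho-Ser228 without phospho-ubiquitin points to substrate recognition. Poor accumulation with both phosphosignals missing points to catalysis or the helix interface. Interface defects deplete the roughly 700 kDa PINK1–TOM complex on blue native PAGE more than D384A does.

Rank your compounds only in a line with a clear phospho-ubiquitin signal. Findings differ among labs, and this prediction rests on one anchor in one cell background, so test it in your mouse cells. Weak activity remains possible. Should the anchored version work, titrate it and measure both Parkin recruitment and phosphorylation before relying on it.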